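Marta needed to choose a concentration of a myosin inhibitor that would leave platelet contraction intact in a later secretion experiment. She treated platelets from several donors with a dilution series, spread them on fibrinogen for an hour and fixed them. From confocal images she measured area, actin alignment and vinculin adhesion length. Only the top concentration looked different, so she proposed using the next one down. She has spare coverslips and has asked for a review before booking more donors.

The proposed concentration may already weaken contraction considerably. Platelets appear to need little myosin activity to build a normal-looking cytoskeleton. With blebbistatin, force can fall by about half at doses more than tenfold below those that alter shape. Sharper measurements of adhesion length will not help, because length barely responds. What changes is the packing within adhesions and bundles, and Marta should measure this before choosing.

First, she should prepare vehicle, her candidate doses and a 3 µM blebbistatin benchmark from each donor. These must be stained and imaged together with identical settings, since intensities and counts depend on labelling and acquisition.

Second, she should image phalloidin and myosin IIA by STED with pixels of about 20 nm. For each profile drawn perpendicular to a bundle, she divides background-subtracted integrated intensity by full width at half maximum. She then segments myosin clusters at one threshold and takes their median intensity per cell. Mild inhibition should lower both values.

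Third, she should image Alexa Fluor 647-labelled vinculin by STORM on separate coverslips, with uniform blinking correction. Inside adhesions, she runs DBSCAN, starting at a 17 nm radius and 15 points. She checks these against localisation precision and control background, fixes them, and confirms that nearby values agree. She reports clusters per adhesion area, cluster area, localisations per cluster, and localisations divided by cluster area. Larger, sparser clusters point to inhibition, although localisations are not molecule counts.

Finally, she should sample roughly 20 to 50 cells per condition, choose regions blind, average within cells and compare paired donor summaries. Length, alignment and area stay in as controls.

Any dose that loosens packing is a poor candidate. Because the evidence for these indirect readouts is thin, she should estimate effect sizes and donor variability in a pilot, and confirm on micropost arrays that her chosen dose preserves force.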